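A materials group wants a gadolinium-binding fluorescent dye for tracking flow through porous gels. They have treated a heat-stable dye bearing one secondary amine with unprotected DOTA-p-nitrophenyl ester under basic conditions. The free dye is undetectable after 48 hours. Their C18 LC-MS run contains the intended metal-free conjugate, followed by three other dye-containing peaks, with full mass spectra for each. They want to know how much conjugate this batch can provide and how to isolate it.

Most people would collect the peak with the right mass and write off the rest. Working out how the peaks arise shows why that can underestimate the batch.

Joining DOTA (404.19 Da) to an amine formally removes water (18.01 Da), adding 386.18 Da. The chelator retains three carboxylic acids. Esterifying any of them with p-nitrophenol adds 139.03 − 18.01 = 121.02 Da. The possible neutral masses are therefore:

M = amine + 386.18 + 121.02n, for n = 0 to 3.

Doubly charged ions will be 60.5 apart, and the more hydrophobic adducts should elute later. The ester assignment is presumed and their origin is unsettled, but the extra groups are heat-labile. Every member already has the desired amide bond, so removing those groups turns the whole series into product. If adducts make up a mole fraction f of the conjugate, complete conversion multiplies the available product by 1/(1 − f). Peak areas give only a rough f, because nitrophenyl groups add UV absorbance.

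The procedure follows from this.

1. Extract all four masses. If only n = 0 appears, go to step 5.
2. Stir the mixture at 70 °C for 3 hours before any evaporation or acidification, since losing base should slow cleavage. Try an aliquot first if the dye's tolerance of warm base is doubtful.
3. Analyze a cooled sample for adduct loss and product growth. Free p-nitrophenol proves little, because excess reagent releases it too.
4. If adducts remain, keep heating and check hourly, stopping at any degradation. The stated conditions are not an established optimum.
5. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry fractions that are at least 95% pure and contain neither adducts nor metal complexes.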